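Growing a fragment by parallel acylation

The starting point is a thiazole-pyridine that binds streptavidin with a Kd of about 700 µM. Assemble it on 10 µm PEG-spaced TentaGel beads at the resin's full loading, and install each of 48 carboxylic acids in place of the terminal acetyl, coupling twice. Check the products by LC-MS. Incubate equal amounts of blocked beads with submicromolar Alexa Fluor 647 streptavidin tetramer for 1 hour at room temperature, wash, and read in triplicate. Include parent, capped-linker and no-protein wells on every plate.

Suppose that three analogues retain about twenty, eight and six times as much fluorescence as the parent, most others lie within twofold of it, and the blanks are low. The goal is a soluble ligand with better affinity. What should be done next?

Let's put rough numbers on a well. Ligand inside the beads is at tens of millimolar, far above 700 µM, so tetramers can hold on through several pockets and rebind during washing. That explains why the parent registers, and it also amplifies differences. If two or three contacts contribute, a three- to fivefold affinity gain could give twentyfold more signal.

Does anything run out? Ten micrograms of beads carries roughly 2 nmol of ligand, against 50 pmol of protein in 100 µL at 500 nM. Protein or accessible surface could limit the best binders, but that would compress their lead without creating false hits. The twentyfold range shows that the parent is well below any ceiling.

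Could the new groups just be sticky, or bind the dye? That is possible for a greasy acid, but most analogues resemble the parent, and biotin competition will check it easily.

So we take all three forward. We make them and the parent as soluble compounds with the same short linker stub, confirm that biotin blocks bead capture, and measure solution Kd against unlabelled streptavidin by SPR, ITC or NMR. We expect real but probably smaller gains, possibly in a different order, and grow whichever is best in solution.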